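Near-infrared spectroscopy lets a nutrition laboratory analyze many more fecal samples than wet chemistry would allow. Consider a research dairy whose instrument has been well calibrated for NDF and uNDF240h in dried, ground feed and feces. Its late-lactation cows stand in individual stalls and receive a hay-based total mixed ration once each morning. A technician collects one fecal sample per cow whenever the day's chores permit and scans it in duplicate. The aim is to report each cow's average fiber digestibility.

The concentration of uNDF240h in feces rises and falls over the day, probably because meals and rumination move digesta unevenly. Under this feeding routine it tends to be lowest during the first four hours after delivery and close to its maximum around hour 12. Fecal NDF changes proportionally less, so calculated digestibility follows the marker:

NDF digestibility (%) = 100 × [1 − (diet marker / fecal marker) × (fecal NDF / diet NDF)], with all concentrations on a dry matter basis.

An accurate spectrometer faithfully records this cycle, and duplicate scans cannot remove it. A cow sampled just after feeding may therefore appear to digest fiber less well than an identical cow sampled that evening. Either estimate can miss her daily mean by something like one to three points.

Collection should instead be fixed at about eight hours after feeding and repeated for three days. Where two collections are possible, take them at 12 and 24 hours and average them, so that peak and trough roughly cancel.

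These times rest on sparse evidence. To verify them, scan several cows' round-the-clock composites, made from equal dry weights collected every two to three hours. Shift the schedule if the shortcut consistently reads higher or lower within cows.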